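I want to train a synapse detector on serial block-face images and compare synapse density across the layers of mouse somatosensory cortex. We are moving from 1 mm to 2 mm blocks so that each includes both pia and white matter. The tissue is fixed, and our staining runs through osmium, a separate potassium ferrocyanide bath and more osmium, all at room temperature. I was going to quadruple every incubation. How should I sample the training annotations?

Settle the staining before annotating. Ferrocyanide can strip osmium from the surface inward, while a brief bath can leave the core with weak contrast. Layer 1 lies at a block face, so synapses missed through uneven staining could pass for a laminar difference. Quadrupling estimates osmium penetration, but it does not establish the ferrocyanide time.

If you have a protocol validated for 2 mm brain, adopt all of it. A bath of 17–22 hours at room temperature followed by more osmium can work well, although labs disagree about safe durations and very long exposure can disintegrate tissue.

Otherwise, confirm that osmium has reached the centre of spare blocks, then give them 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide. Process them identically afterwards and compare edge and core by electron microscopy. Take the shortest time that gives clear central membranes without a pale rim or crumbling surface.

Then annotate every layer at several distances from the block faces, and check detector recall at each distance on annotations withheld from training.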